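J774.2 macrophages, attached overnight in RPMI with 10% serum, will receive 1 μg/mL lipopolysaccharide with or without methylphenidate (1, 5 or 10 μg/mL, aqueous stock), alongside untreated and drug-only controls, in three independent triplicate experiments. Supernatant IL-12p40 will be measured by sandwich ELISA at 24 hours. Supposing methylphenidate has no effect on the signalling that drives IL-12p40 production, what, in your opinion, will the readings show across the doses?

Lipopolysaccharide at 1 μg/mL is a strong stimulus for these macrophages, and 24 hours is ample time for IL-12p40 to accumulate. The stimulated wells should therefore read well above the untreated ones, giving a clear signal against which to compare the drug.

Methylphenidate could lower that signal without touching signalling if it killed cells, since the ELISA measures the output of the whole well. For this to matter, a substantial share of the cells would have to die early enough to miss much of the secretion period. The highest dose, however, is only about 40 μM, and the lowest about 4 μM. Although these exceed therapeutic plasma levels, they are modest for a small, water-soluble drug with no potent general cytotoxic action, given for one day in medium with serum. Nonspecific killing would be expected at considerably higher concentrations, and the aqueous stock adds no solvent toxicity. Cell loss is therefore unlikely to shape these readings.

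I expect a flat dose response. Untreated and drug-only wells should be low or near the detection limit, while lipopolysaccharide with 1, 5 or 10 μg/mL methylphenidate should give about the same high IL-12p40 concentration as lipopolysaccharide alone. Absolute values may shift between the three experiments, but within each, the doses should differ only by ordinary well and assay scatter, with no consistent trend.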